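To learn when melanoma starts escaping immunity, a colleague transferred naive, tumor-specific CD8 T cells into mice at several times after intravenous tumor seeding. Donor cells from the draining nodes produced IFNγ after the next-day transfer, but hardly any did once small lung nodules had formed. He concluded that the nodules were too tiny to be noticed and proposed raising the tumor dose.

IFNγ alone cannot show whether T cells noticed anything. Small melanoma nodules can provide ample antigen while differentiation stalls, even when they never enlarge or reach the node. The next-day success is probably caused by the injection itself.

Before changing the dose, he should repeat the established-tumor transfer, compare CD69 at 24 hours with unchallenged mice, follow division by dye dilution, and test nodes for tumor transcripts. Activated, dividing cells lacking IFNγ point to incomplete differentiation, whereas baseline CD69 would support ignorance. Laboratories have seen differing outcomes, which makes this check necessary.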